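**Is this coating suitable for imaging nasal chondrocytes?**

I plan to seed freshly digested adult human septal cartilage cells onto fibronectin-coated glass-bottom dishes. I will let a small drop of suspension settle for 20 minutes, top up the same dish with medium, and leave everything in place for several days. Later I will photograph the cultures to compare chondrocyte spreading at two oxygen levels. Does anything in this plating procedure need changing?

**Best answer:** No, that is an ordinary use of an attachment coating.

Septal cells and 20 minutes on fibronectin become a concern when someone washes off the loose cells and calls the remainder rare, superior progenitors. Around half the digest attaches in that time, and the usual stem cell markers go up in culture regardless of sorting. Experience with that separation differs between groups, so anyone relying on it needs to check it against unsorted cells from the same donor.

You are topping up the dish and leaving all the cells in it. Slow attachers get days to join the fast ones, so the 20 minutes separates nothing, and you are already working with the whole digest.

Here is how I would do it:

1. Coat all the dishes with the same lot and concentration of fibronectin, following the supplier's instructions. Coating density affects spreading, so keep it uniform.

2. Pass the digest through a strainer, spin it down, and resuspend it in fresh medium to remove the enzymes. Count the live cells.

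3. Put an equal number in each drop, at a density low enough that you will still see individual cell outlines on imaging day.

4. Let the drops settle in a humidified incubator so that they do not dry. Then add warm medium slowly at the edge of each dish.

5. Divide each donor's dishes between the two oxygen levels, and leave them undisturbed while attachment finishes. Feed both sets on one schedule, using medium equilibrated to the appropriate oxygen level.

6. Photograph them at the same time after seeding, with fixed microscope settings and field positions chosen in advance. Measure cell area and compare the conditions within each donor.

Describe the cultures as septal chondrocytes grown on fibronectin, and plate them just as you proposed.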